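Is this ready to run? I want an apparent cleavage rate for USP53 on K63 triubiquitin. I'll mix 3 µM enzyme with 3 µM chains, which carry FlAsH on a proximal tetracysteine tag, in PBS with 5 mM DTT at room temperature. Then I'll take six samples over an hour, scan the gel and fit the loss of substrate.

Most people would ask whether you have enough of this rather slow enzyme, but 3 µM is a suitable start.

My hesitation is that your means of detection is chemically active and present throughout the reaction. Such a probe can slow a catalyst while still giving a perfectly tidy curve. FlAsH impairs the related enzyme USP54, perhaps because this arsenical binds thiols at its catalytic cysteine or zinc sites. That explanation is unproven, and for USP53 I have only a suspicion. If it holds, you would report an inhibited rate as the normal one.

Check before you collect the data. Set the enzyme concentration on unlabeled chains, then digest labeled and unlabeled chains under identical conditions and compare them by Coomassie. If they keep pace, go ahead. If the labeled ones lag, don't add enzyme, which would conceal the problem. Do what USP54 requires: rebuild with a single C-terminal cysteine on the proximal ubiquitin, attach 1.1 equivalents of TAMRA–maleimide, remove free dye and repeat the comparison.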